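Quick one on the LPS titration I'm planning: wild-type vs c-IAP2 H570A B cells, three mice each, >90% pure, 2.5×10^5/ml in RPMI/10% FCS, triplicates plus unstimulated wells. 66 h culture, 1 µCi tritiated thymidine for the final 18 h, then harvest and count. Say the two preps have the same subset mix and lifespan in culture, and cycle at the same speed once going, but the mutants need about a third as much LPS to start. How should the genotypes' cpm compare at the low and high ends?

Let's start with what thymidine incorporation needs. It grew up on cultures much like these: resting lymphocytes with little background DNA synthesis, pushed into cycle by a mitogen. Counts reflect the number of cells in S phase during the pulse, here 48 to 66 hours. To read that as responsiveness, we need comparable starting cells, survival and cycling speed.

Survival is the one we might worry about, because disabling c-IAP2's ligase activity can raise non-canonical NF-κB signalling, and a longer-lived population would give more counts without being easier to trigger. But we have stipulated equal lifespans, as well as equal subset mix and cycle speed, so that cannot separate these preps. We might also ask whether crowding or label depletion could impose a false ceiling. At 2.5×10^5 cells/ml for under three days, these are ordinary conditions, and such a ceiling is unlikely to hide much.

So we draw two sigmoid curves against log LPS, with the mutant's shifted about threefold to the left. At low doses that begin to recruit cells, the mutants give higher cpm, roughly matching wild type at three times the dose. The fold difference in cpm depends on the slope and need not be three. At saturating LPS, both preps recruit all their responsive cells, which then cycle equally fast, so the counts should converge on about the same plateau. Unstimulated wells, and doses too low for either genotype, should sit near background.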